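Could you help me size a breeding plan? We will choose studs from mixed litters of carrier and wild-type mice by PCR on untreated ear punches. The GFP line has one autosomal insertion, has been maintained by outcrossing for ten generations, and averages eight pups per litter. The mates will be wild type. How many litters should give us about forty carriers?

The usual worry is founder mosaicism, but after ten generations your males will have inherited their insertion. A subtler issue is that you are judging the germline from a marker found elsewhere, in animals that developed beside carriers. Markers that move between individuals and persist can make non-carriers look positive.

That happens in marmosets, whose littermates trade blood stem cells. Their untreated skin misleads, and even sperm can apparently fluoresce without detectable transgene, so breeders need PCR on sperm and blood-depleted fibroblasts.

It depends on a shared fetal circulation, however, and mouse littermates each have their own. A positive ear punch therefore reports the animal's own genotype. Go ahead with your normal PCR and expect each hemizygous stud to transmit to half his pups. At four carriers per litter on average, plan for about ten litters.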